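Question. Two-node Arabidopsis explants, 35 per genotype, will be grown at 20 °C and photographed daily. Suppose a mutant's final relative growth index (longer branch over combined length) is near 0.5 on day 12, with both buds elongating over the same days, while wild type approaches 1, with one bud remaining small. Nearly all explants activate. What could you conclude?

Model answer. An index taken at the finish can conceal a difference that has since closed. Self-heating insect feeds, for instance, may be equally warm at harvest although one ran far hotter earlier. With buds, concealment requires a handover, in which the dominant branch stops and the suppressed one catches up, giving a low index despite strong competition.

Here the daily photographs would show the mutant's buds elongating together. There would be no period of suppression for the final score to hide, so the ordinary interpretation holds. I would conclude that competition is weaker in the mutant, and report the day-12 indices for active explants along with the percentage active.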